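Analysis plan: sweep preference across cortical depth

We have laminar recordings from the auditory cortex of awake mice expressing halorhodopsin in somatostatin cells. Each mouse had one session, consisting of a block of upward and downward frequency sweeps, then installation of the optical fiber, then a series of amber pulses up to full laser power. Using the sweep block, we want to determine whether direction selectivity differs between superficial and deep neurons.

The order of the session determines whether these data are usable. Strong interneuron suppression can abolish sound responses and leave cortex persistently bursty, compromising even the unlit trials that follow. That risk is unquantified and results differ between labs, so anyone using later trials should compare light-off activity before and after exposure. Here, every sweep was played before the fiber was installed. The pulses cannot have affected those responses, and the standard analysis applies.

We will apply our usual criteria for recording health, unit isolation, and sound responsiveness. For each unit and sweep rate, we will subtract the firing rate in the 200 ms before sound onset and set negative responses to zero. Selectivity will be |U − D|/(U + D), where U and D are the upward and downward responses. Cases where both are zero will be omitted because the index is undefined.

We will then compare superficial and deep units at matched sweep rates, treating mouse as a random effect. No session needs to be excluded or repeated because of the laser series.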